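Frequency tagging is meant to measure the brain's response to a rhythmic stimulus, usually by summing EEG peaks at that rhythm and its multiples. When listeners continuously rate a very slowly varying sound, however, the task itself adds to those multiples, and the sum overstates hearing. In general, whatever accompanies a stimulus can be counted in its effect.

**Practice case**

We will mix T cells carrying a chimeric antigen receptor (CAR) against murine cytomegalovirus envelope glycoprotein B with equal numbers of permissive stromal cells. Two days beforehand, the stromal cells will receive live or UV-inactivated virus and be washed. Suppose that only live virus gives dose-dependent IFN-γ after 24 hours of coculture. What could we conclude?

Notice that the treatment introduces two things and the control removes both. Their joint effect is then easily awarded to just one.

| Role | EEG | Coculture |
|---|---|---|
| Total | Summed peaks | IFN-γ |
| Intended source | Hearing | Infected cells |
| Companion | Rating task | Newly released virions |
| Separating test | Omit rating | Omit target cells |

Inactivated virus yields no progeny, so its silence cannot separate the sources. Reading all the IFN-γ as cell recognition risks an overestimate.

**What to learn:** Virions carry glycoprotein B and can activate the CAR without any infected cell. Conclude only that the T cells respond to cell-associated antigen, virion-associated antigen or both.

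**What to do:** Expose 50,000 T cells to purified virions alone for 24 hours, at zero and 0.5–8 infectious units per cell, with irrelevant-CAR and non-transduced controls. Unlike the EEG test, this isolates the companion, so cell recognition still needs its own evidence. Seek surface staining together with specific lysis.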